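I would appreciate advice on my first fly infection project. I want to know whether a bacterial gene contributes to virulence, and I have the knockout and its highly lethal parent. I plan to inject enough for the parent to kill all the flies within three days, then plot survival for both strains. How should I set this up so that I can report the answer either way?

A survival curve comes from giving flies a particular number of live bacteria and recording when each dies, so it describes a strain at that dose. Agreement there need not extend downward. In male Drosophila, a Providencia alcalifaciens mutant can kill like wild type at about 30 colony-forming units but later and less often at about 10. This is known from one bacterial strain, so test it directly in yours.

Keep your planned dose and add a second, found by diluting the parent until a few flies survive. Do so even if other mutants show defects at the original dose. Use more than 50 flies per group, include buffer injections, and count survivors every 2–6 hours for roughly four days. Compare strains within each dose by log-rank test.

Small inocula are proportionally noisier. If only the lower dose separates the strains, repeat with both injected on the same day and both suspensions plated. A gap that persists at equal viable counts is low-dose attenuation, which complementation can link to the gene. A gap that disappears earns no such claim.

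Schedule both doses, and report overlap at both as no difference detected across that range.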